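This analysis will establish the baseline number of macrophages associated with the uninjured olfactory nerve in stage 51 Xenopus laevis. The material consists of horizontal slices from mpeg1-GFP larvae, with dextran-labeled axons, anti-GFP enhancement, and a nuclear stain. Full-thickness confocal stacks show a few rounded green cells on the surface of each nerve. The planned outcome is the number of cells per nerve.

Such images arise when a promoter drives GFP in a subset of cells, so counts depend on that subset matching the target. With sox10-GFP, even enhanced, this nerve shows only a few round, unidentified, mostly superficial cells, whereas vimentin reveals roughly 300 fusiform, putative ensheathing cells. Because laboratories' findings vary, anyone counting glia should compare both labels.

Our larvae carry mpeg1-GFP, a macrophage reporter, and sparse surface cells are expected. We will therefore count each nucleated GFP-positive cell once, exclude the bulb, and average the two nerves per animal.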